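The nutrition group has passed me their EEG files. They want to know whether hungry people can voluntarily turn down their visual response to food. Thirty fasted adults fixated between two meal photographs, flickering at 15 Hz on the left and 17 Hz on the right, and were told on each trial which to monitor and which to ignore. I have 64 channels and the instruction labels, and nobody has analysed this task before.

My instinct is to pool the trials and take each photograph's strongest channels. That avoids circularity, but it only finds where the response is big, usually contralaterally. The instruction could change it ipsilaterally, and I might wrongly report that hungry people cannot ignore food. Such displacement is not well established, but I have nothing locating this effect, so I need both hemispheres.

I will trim the first half second and Fourier transform detrended whole-second segments. With F as the trial coefficients at a tag, I will map |mean(F)|² and |mean(F/|F|)|, then subtract ignored from monitored for each person, tag, and measure.

The essential part is a scalp-wide cluster permutation test. I will threshold paired t-values at p < .05 and add up same-sign neighbours, including across the midline. Randomly sign-flipping people's whole maps 5,000 times will give me a distribution of maximum absolute sums. My clusters must beat its 95th percentile, tightened for four tests. Plotting both conditions alongside their difference will show whether the effect actually sits at the peak.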